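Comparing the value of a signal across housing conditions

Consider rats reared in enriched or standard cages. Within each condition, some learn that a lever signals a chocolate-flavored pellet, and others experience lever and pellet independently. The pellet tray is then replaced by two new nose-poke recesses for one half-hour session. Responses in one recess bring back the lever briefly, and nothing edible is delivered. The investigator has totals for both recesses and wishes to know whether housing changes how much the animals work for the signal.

Before interpreting a single session, identify the training reward. A signal for ethanol may fail to reinforce poking at first and succeed on some later days, possibly just in sign-trackers, the animals drawn to the lever during training. Such experiments warrant about four daily tests. Curiosity about the recesses has not been shown to cause the lag, and a short familiarization does not reliably remove it.

Here the reward was a food pellet. One session without any described habituation commonly suffices for food signals, so the existing totals can be analyzed in the ordinary way.

Give each animal a score equal to its active responses minus its inactive responses. Within each housing condition, subtract the mean unpaired score from the mean paired score. This estimates conditioned reinforcement. The difference between the two estimates is the housing effect, tested by the interaction of housing and pairing on the scores.

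Laboratories do not all obtain the same results. As a local check, examine the estimate and its uncertainty in standard-housed rats when reporting the comparison.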